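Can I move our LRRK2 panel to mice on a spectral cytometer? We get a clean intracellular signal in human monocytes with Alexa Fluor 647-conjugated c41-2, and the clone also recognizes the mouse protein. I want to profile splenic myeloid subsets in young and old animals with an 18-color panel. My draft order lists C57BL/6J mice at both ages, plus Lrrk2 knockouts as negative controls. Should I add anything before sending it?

Mouse macrophages in culture hold only about a fifth as much LRRK2 as human ones. Your antibody can therefore bind perfectly well while wild-type and knockout histograms overlap. Spectral unmixing helps with autofluorescence, but it does not remove nonspecific binding, and another clone would face the same shortage of protein.

Add BAC transgenics that overexpress unmutated mouse Lrrk2 from its own promoter (JAX 012466), and make them your measurement group at both ages. Their macrophages reach roughly human levels. Keep age-matched knockouts in every run, along with a few nontransgenic littermates.

Stain splenocyte surface markers, fix, permeabilize and titrate c41-2 for the widest gap between transgenic and knockout live CD45-positive, CD11b-positive cells. For each subset, specific signal is the transgenic median minus the knockout median. If transgenics separate and littermates do not, native protein is below your detection limit. If neither separates, troubleshoot the stain.

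Support for this approach is limited, so pilot it on your instrument before aging a cohort. Report the results as overexpression, which may itself change the cells.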